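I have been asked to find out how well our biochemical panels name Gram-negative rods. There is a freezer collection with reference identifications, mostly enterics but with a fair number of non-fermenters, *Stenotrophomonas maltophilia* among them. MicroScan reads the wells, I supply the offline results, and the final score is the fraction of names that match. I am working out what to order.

One offline result is oxidase, so my score will also measure that reagent. *S. maltophilia* can read differently between products, and one positive entry can shift its biotype to another non-fermenter. *Pseudomonas aeruginosa* and *Escherichia coli* react too decisively to warn me.

I therefore need a second manufacturer's product and about ten confirmed *S. maltophilia* from outside the collection. One strain could easily hide the difference. I will run both products on these and the controls, from shared overnight blood agar plates, timed as each insert directs. Whichever leaves *S. maltophilia* negative while detecting *Pseudomonas* will govern my entries. The reference names never will.

For any misnamed non-fermenter, I will check oxidase with the other product, then recalculate with the wells untouched. Getting the right species at 85% or better implicates oxidase. A positive on both products stays, because positive strains exist.

This precaution rests on little evidence, so I will tally my own disagreements. My report needs both readings, products, lots, and the original and retested accuracy, with oxidase errors listed separately.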